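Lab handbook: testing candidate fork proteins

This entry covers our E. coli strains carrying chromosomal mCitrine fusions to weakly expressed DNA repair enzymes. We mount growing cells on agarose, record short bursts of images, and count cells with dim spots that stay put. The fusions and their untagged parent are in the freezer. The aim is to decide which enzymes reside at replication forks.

1. Make an mCitrine-only strain for each promoter by deleting the enzyme's coding sequence, retaining transcription and translation signals. Compare brightness and growth. Free fluorophore can give stationary, fork-like spots in around 30% of cells while the parent looks empty. Labs disagree on this, so measure ours.
2. Image tagged DnaX (about three copies) and HolA (one), because known stoichiometries reveal our detection limit.
3. Include washed stationary-phase cells in salts, verified as non-growing, to test replication dependence. Avoid 42°C shifts, which can reduce foci regardless.
4. Count stable and transient spots separately on independent days, since a few points' difference may be scatter. From the stable fractions for fusion (f) and mCitrine alone (b), estimate specific foci as (f − b)/(1 − b), assuming independence.
5. Require an excess over both controls. Position is weak support, because chance overlap equals window length divided by nucleoid length.
6. Without an excess, record "not detected" with the calibrated limit, because sparse or brief binding could escape us.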